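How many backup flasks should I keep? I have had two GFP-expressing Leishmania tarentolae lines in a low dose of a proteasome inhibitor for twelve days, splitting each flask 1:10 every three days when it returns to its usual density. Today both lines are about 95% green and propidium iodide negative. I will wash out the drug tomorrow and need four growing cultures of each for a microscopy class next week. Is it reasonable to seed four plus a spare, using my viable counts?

Yes, seed four plus a spare for each line in the usual way.

Viable counts can mislead when a treatment leaves cells arrested. Such cells may stay green and exclude dye after losing the ability to divide, so a well-stained culture can fail after washout. In that situation you would first measure the fraction of cultures that regrow and use it to decide how many to start.

Your splitting routine shows that this does not apply. Flasks that regain their density after each 1:10 split are going through a little over three doublings every three days, with the drug present. Over twelve days, that would have diluted any original nondividing cells about ten thousandfold. The population you are staining is a growing one, and you have already watched it repopulate fresh medium repeatedly.

Wash the cells, count them, and calculate the inoculum as the desired number of cells divided by the viable concentration. Use your normal starting density and continue passaging until the class. The spare covers ordinary mishaps such as contamination.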